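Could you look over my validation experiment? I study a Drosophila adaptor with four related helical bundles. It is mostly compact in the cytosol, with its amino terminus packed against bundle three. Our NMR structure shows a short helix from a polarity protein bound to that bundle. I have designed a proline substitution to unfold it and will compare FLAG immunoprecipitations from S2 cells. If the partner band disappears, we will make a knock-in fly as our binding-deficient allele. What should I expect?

Be ready for the mutant to bring down more partner than wild-type. Bundle three helps hold the adaptor shut, so unfolding it may expose related bundles that recognise the same helix. Each contributes roughly its accessible fraction divided by its dissociation constant, below saturation. Several exposed sites can therefore beat one mostly hidden site. Evidence for this explanation is thin, so check before making flies.

First, delete the helix from the partner. That should disable binding at every bundle recognising it and may give you a better allele.

Next, run AlphaFold Multimer on the helix with each bundle. Rank by low interchain predicted aligned error and consistency across the top five models, trusting the ranking only if known binding and non-binding controls separate. Test bundle three, the candidates and a predicted negative as isolated fragments.

Then compare full-length proteins in three or more experiments, dividing partner signal by captured adaptor and including a tag-only control. Any gain should vanish with the helix deletion. To attribute it to opening, test a separate activating mutation with and without your proline substitution.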